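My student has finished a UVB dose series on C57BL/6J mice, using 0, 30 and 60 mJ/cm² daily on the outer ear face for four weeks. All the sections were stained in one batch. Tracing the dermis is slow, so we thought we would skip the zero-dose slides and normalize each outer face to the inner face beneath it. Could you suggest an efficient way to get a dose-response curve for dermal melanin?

Keep the zero-dose slides, because they are your baseline. Repeated UVB can deplete melanin in the inner dermis while the whole-ear dermal amount stays close to normal, so your normalization could inflate the response.

Trace both faces, record dermal melanin area per millimeter of ear, and average by mouse. Draw three curves, for outer, inner and combined values, each divided by its own zero-dose mean and shown with confidence intervals. Judge net gain from the combined curve. How the depletion varies with dose is not established, so inspect the inner curve at each dose.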